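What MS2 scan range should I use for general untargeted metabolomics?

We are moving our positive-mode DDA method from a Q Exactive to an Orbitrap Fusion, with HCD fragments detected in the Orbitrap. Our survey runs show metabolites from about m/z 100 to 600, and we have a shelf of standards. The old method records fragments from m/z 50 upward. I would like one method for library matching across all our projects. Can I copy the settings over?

Best answer: Change the fixed first mass to about m/z 85. Although 50 works on a Q Exactive, the Fusion poorly detects HCD fragments above roughly five times the first mass, probably because it does not transmit the whole range efficiently. Starting at 50 therefore weakens the large, identifying fragments of precursors above about m/z 250. The familiar rule that a scan can span fifteen times its first mass is about three times too generous here.

1. Estimate your useful ceiling as 5 × first mass. Starting at 85 gives about 425, and 100 gives about 500. These are soft limits. If an essential fragment lies well beyond yours, divide its m/z by five and test that start.

2. Decide whether you need anything below 85, such as the amino acid fragments at 70, 72 and 84. If so, add a scan or injection starting at 50 for precursors below about 250. Very large precursors may need their own higher start. Validate either split.

3. Run light, medium and heavy standards at first masses of 50, 70, 85 and 100, keeping collision energy and ion filling settings constant. Compare the absolute intensities of heavy fragments and surviving precursor. Anything that recovers as the start rises was being lost to the scan range. Keep the lowest start that preserves what you need.

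4. Tune collision energy only afterward, since these losses can resemble overfragmentation. Try stepped normalized energies of 10, 30 and 50%, aiming for a precursor at 15–45% of the base peak.

5. Compare your spectra head-to-tail with references over their shared range. Inspect heavy compounds separately, because good matches for small ones can hide trouble.

Do run step 3. The ratio rests on limited positive-mode evidence, other labs report mixed results, and 85 is only a practical compromise. Do not assume the limit extends to newer Tribrids, ion trap detection or MS1.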